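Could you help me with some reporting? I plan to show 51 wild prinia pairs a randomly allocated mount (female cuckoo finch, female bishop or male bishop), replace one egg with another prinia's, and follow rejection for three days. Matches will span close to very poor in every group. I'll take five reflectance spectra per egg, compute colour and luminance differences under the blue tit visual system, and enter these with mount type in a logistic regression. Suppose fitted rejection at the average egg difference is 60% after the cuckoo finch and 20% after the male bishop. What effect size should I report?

Let's put ourselves at the nest. Our prinia meets a mount, perhaps mobs it, and then returns to a clutch containing one foreign egg. Over the next three days she repeatedly sees that egg and either keeps it or rejects it. Her alarm may fade well before we finish, but we only need the encounter to have influenced her decision. Fading would tend to shrink the contrast, and every group gets the same handling and follow-up, so it doesn't undermine a difference in three-day rejection.

Next we ask whether she sees the eggs as our blue tit model does. If her shortest-wavelength cone is tuned to violet, we will somewhat misjudge the colour differences. To change our answer, though, that error would have to reorder the matches substantially and leave one mount group with much worse eggs than we realised. Her other cones should be broadly similar, luminance depends mainly on double cones, and a very poor match will generally remain poor under either model. We have also randomised the mounts and covered the range of matches in each group. We might get a slightly different colour slope, but hardly a spurious 40-point gap.

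So we can convert the fitted values directly. The odds of rejection are 0.60/0.40, or 1.5, after the cuckoo finch, and 0.20/0.80, or 0.25, after the male bishop. We report an adjusted odds ratio of 6, corresponding to a logistic coefficient of 1.79. Alongside it we give 60% versus 20% at the average egg difference, which is 40 percentage points, or three times the probability. We take the 95% confidence interval from the model, expecting very roughly 1.3 to 28 for the odds ratio with about 17 pairs per group, and report the female bishop contrasts separately.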